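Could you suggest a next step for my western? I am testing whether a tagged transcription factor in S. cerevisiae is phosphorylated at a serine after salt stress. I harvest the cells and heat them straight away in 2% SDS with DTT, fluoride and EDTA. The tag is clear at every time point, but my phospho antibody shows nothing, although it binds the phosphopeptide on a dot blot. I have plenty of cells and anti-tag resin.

Most people would reach for the resin, but enrichment cannot restore a signal already lost during extraction. Heating cells in SDS can cause such a loss even with your inhibitors, and the tag would still look normal. The dot blot shows only that the antibody binds its peptide.

Instead, salt-stress one culture and flash-freeze two pellets. Extract one your usual way. Lyse its twin with glass beads in ice-cold Tris-buffered saline containing 1% Triton X-100, 50 mM NaF, 5 mM EDTA and protease inhibitors. Add loading buffer, reserve half without heating, and incubate the remainder at 95°C for five minutes. Blot roughly 50 µg of each sample together, and compare phospho-to-tag ratios.

Should the band appear only with beads, repeat your time course that way, skipping the heat if it costs you signal. Include an alanine mutant to confirm specificity. Should everything remain blank, check recovery with phosphorylated recombinant protein added before lysis, then try the resin.

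Support for this effect is limited and most phosphoserines withstand brief heating, so switch only if your own comparison favors it.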